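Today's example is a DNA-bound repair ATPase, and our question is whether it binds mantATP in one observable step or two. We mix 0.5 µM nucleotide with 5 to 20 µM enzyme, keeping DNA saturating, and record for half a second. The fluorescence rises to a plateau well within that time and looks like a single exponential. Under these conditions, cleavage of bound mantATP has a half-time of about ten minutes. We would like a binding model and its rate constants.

Before counting phases, ask whether anything could be subtracting from the signal. In enzymes that cleave promptly after a conformational change, loosely bound diphosphate can depart and lose its brightness, hiding the rise from that change. For those enzymes, you select an analog whose diphosphate stays bound at your working protein concentration.

Now compare our two clocks. We record for half a second, and cleavage takes minutes. Less than a thousandth of the nucleotide becomes product while we watch. There is essentially no diphosphate to lose, so screening diphosphates would do nothing for this measurement. We keep mantATP and analyze it in the ordinary way.

First, mix the nucleotide with DNA and buffer alone. That gives you the starting level and reveals any bleaching.

Second, average several shots at each enzyme concentration. Enzyme is in at least tenfold excess, so you can treat its free concentration as constant.

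Third, fit each average to F(t) = Ffinal − A exp(−kobs × t), and inspect the residuals. Add another exponential only if they show a reproducible pattern. Compare the fitted starting level with your blank to check for signal lost in the dead time.

Fourth, plot kobs against the enzyme concentration after mixing. One-step binding predicts kobs = kon[E] + koff, a straight line. A rate that levels off points to an additional first-order step.

Fifth, check the intercept. Form the complex freshly, chase it within seconds with excess unlabeled ATP, and fit the decay. For one-step binding, that rate should agree with the intercept, and koff/kon gives the triphosphate's Kd.

If the residuals are flat, the plot is straight and the chase agrees, report one observable binding step with those constants. They describe mantATP over this concentration range, and, as with any probe, a motion that leaves its emission unchanged may go unseen.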